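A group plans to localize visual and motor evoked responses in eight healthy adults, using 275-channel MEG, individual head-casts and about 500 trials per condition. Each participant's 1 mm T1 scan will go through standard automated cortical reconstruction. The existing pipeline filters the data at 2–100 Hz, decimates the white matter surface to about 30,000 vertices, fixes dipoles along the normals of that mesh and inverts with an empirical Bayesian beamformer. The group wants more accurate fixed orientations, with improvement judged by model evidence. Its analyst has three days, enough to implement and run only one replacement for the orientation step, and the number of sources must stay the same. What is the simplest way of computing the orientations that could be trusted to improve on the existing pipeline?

We want each dipole to follow the apical dendrites, which run from the white matter toward the pial surface. Our present normals can miss that direction for two reasons: decimation distorts the local geometry, and even a perfect white matter normal need not follow a column through folded cortex.

The obvious cheap fix is to copy normals from the full-resolution surface to the retained vertices. That removes the decimation error, but it still relies on one boundary, and small triangles are sensitive to segmentation roughness. Averaging over patches would reduce the roughness while blurring tight folds. A smooth field solved through the cortical ribbon could represent curved columns, but would be hard to implement and validate in three days.

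We already have a second boundary, though. Standard reconstruction normally grows the pial surface from the white surface, preserving vertex correspondence. Joining each pair gives a direction across the cortex for the cost of a subtraction, independent of the decimated triangles. These links only approximate columns, and a 1 mm scan limits them in thin visual cortex, but surfaces are positioned with subvoxel precision and the normals depend on the same scan.

Could we miss a real improvement? Head movement, coregistration error and noise could all hide one, but head-casts and 500 trials largely answer those worries. Could evidence rise for an unrelated reason? With the same source positions, source count, filtered data, data reduction and inversion settings, orientation is the only changed input. The beamformer prior will change with the lead fields, but that is part of the model we are comparing.

So we should use unit vectors from each retained white matter vertex to its corresponding pial vertex, recompute the lead fields and compare free energy within participants. We need to take the pairs from the original vertex indices, since decimating the surfaces independently would break the correspondence. Where the surfaces coincide, as on the medial wall, we should keep the old normal, preserving the source count.

We can be fairly confident of higher evidence in most participants, though less sure of the size of the gain.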